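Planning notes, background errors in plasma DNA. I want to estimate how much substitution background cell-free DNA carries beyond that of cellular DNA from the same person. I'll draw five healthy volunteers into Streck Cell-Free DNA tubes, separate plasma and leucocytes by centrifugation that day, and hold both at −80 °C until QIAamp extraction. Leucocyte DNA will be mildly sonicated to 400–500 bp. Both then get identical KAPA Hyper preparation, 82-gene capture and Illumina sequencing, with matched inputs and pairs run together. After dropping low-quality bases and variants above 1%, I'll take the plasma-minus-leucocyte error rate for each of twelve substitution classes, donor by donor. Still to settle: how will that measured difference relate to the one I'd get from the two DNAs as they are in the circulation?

The Streck preservative contacts plasma DNA directly, whereas leucocyte DNA sits inside cells, so pairing would not necessarily cancel any damage it caused. To matter, though, it would have to create miscoding lesions often enough to register against a preparation and sequencing background of roughly one error per ten thousand bases.

That is unlikely here. The familiar C-to-T fixation artefacts come from tissue treated with concentrated formalin, embedded and often stored for years. These tubes use a much gentler stabiliser intended to preserve DNA for variant analysis over days. My samples will see only hours at room temperature before separation, and chemistry is effectively halted at −80 °C. Both fractions are also nucleosome-bound and exposed for the same time.

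The measured difference should therefore approximate the one for the DNAs as they circulate. Mild sonication keeps shearing damage low, and shared preparation, capture and sequencing errors should largely subtract out. I will keep the tubes and report the five paired differences, with their mean and interval, for each substitution class.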